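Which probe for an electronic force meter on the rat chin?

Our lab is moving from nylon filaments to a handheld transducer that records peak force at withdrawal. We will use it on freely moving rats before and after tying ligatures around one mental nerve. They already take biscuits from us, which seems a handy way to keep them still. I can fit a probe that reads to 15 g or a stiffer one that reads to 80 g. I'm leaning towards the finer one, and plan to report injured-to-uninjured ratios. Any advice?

Fit the 80 g probe. Rats busy eating tolerate about 16–32 g on average with filaments, so you need capacity to at least 40 g. The finer probe would probably saturate in healthy animals. Those figures come from one laboratory and may differ with your tip, so check the range on unoperated rats and agree a safe cutoff.

Taking biscuits is only the beginning of training. Give them roughly 12 days to learn to stay reared and eat without pausing. Pull the food away at every snatch, since snatching looks like withdrawal. Then press perpendicular to the chin, off the midline, increasing force steadily. Record the peak at a flinch, disregard curious turns, and flag trials that reach cutoff. Obtain three baseline sessions, with identical rewards and approved fasting throughout.

Don't rely on the ratio. The healthy side's threshold may double over three weeks, halving your ratio although the injured side never changed. Divide each side's reading by its own baseline instead, and compare the logs of those values with sham-operated rats.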